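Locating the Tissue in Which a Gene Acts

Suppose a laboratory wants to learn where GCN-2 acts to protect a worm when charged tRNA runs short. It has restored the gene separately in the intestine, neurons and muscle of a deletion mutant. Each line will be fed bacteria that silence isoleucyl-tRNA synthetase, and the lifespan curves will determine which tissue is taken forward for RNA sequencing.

Rescue can be measured only when mutant and wild type differ. Full induction may erase that difference, probably because no protective response can compensate for severe loss of an essential enzyme. Every transgene would then appear ineffective.

The first task is therefore to establish a partial knockdown. Induce cultures with 0.1, 0.25 and 1 mM IPTG, holding induction time and density constant and provisionally matching the plates to the cultures. Feed from late L4, and select a condition that shortens wild-type life by around 15–20%. This range rests on sparse evidence, so confirm by log-rank test that the mutant dies sooner, and by qRT-PCR that knockdown is comparable. Early, overlapping deaths call for weaker induction, whereas no response calls for stronger induction.

Only then should the rescue lines be tested, each beside identically induced empty vector. For each, calculate fractional loss as 1 − (mean RNAi lifespan / mean vector lifespan). A tissue becomes a candidate for sequencing when restoring the gene there moves this loss toward the wild-type value.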